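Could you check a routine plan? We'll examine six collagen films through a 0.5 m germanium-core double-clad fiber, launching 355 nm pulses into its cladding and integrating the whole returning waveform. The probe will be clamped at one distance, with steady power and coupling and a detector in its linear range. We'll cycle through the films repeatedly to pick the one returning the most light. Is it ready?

Your delivery path can shine in the band that you detect, and such light normally gets attributed to the specimen. In this fiber it comes mainly from the launch end, as an early burst, and makes lifetimes read short. Lifetime work therefore uses about 1.6 m, so that the round trip delays the sample pulse enough to gate it separately.

Your totals will include that burst. To change your choice, however, it would have to favor one film over another. It arises at the far end from the films, under steady illumination, and your linear detector adds the same amount to each. Cycling spreads any slow drift across all six. The brightest film will still have the largest total, so go ahead with your present fiber and analysis.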